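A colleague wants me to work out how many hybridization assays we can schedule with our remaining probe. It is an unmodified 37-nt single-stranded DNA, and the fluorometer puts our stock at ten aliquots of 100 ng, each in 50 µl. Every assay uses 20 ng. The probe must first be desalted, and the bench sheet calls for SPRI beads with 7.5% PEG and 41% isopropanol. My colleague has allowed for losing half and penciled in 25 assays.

Booking 25 assays would overstate our supply about fivefold. At 41% isopropanol, only around a tenth of a 37-mer binds, enough for about five assays. That mixture suits a 58-mer, but our shorter probe needs roughly 48% just to reach half recovery.

I will use 51%, adding 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol per aliquot. Recovery should be near four-fifths, giving 1,000 × 0.8/20, or about 40 assays. Bead formulations vary, so I will measure one aliquot's yield before fixing the schedule.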